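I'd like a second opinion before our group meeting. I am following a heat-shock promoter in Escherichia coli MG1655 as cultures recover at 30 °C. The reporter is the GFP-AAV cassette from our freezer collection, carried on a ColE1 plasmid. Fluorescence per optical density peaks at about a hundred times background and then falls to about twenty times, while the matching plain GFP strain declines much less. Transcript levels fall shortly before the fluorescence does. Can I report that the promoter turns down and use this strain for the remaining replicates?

Keep the strain and report the decline. The AAV degradation tag is doing its usual job of removing old GFP so that reduced transcription becomes visible.

I would advise differently for a single chromosomal copy. There, the protein supply can be so small that AAV removes all detectable signal, even behind a strong promoter. The gentler ASV tag is then the better first choice, particularly with mNeonGreen, which is very sensitive to tagging. Your GFP is on a multicopy plasmid, and even your lowest reading is comfortably above background, so that concern does not apply. The RNA supports your interpretation too.

Run the replicates as planned, including plain GFP and nonfluorescent cells. Subtract background and normalize to optical density as usual.

Decay rates are not consistent across labs, so measure yours if you want to discuss the reporter's lag. Provided the strain is sensitive, add chloramphenicol and spectinomycin to recovering cultures, read every ten minutes for three hours, and note when the ratio of tagged to plain GFP has halved.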